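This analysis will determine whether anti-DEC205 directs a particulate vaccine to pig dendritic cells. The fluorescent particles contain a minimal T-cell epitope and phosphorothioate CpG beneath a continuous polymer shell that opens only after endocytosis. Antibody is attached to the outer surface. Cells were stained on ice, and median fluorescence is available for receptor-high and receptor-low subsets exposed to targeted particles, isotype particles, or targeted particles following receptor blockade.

Specificity will be assessed by the conventional isotype and blockade comparisons. Separate cargo competition is warranted when exposed minimal peptide or oligonucleotide could attach a reagent to cells. Here the shell covers both throughout cold staining, so those tests will be omitted.

For each animal and subset, we will subtract isotype-particle fluorescence from targeted-particle fluorescence. Where staining exceeds background, the fraction blocked will be (unblocked − blocked)/(unblocked − background). Preferential staining of receptor-high cells that falls to isotype levels after blockade will be interpreted as DEC205-mediated binding.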